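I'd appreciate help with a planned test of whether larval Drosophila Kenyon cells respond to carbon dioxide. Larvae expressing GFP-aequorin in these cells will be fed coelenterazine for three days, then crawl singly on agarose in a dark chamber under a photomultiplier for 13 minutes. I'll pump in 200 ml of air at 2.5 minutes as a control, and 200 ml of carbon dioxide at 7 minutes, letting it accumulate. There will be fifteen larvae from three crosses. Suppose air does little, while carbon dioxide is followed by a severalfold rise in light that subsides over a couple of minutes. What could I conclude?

Carbon dioxide acidifies cells and displaces oxygen, so the first question is whether either could brighten aequorin without a calcium rise. Aequorin is fairly insensitive to modest pH changes, and acidification tends to reduce its calcium response. Charged aequorin already holds the oxygen it needs. Neither effect should produce a severalfold increase. Changes in posture or position are also unlikely to do so under a detector covering the arena, particularly when crawling and the air puff change little.

The dose matters more for interpretation. Accumulating 200 ml of carbon dioxide in a small chamber can anaesthetise a larva, and acidosis or hypoxia can raise neuronal calcium without sensory detection. The decline could likewise reflect adaptation, anaesthesia or consumption of charged aequorin.

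The supported conclusion is that this carbon dioxide exposure raises calcium in the labelled Kenyon cells, beyond any effect of airflow. It does not establish an olfactory response, or that calcium returns to baseline as the light fades. A sensory claim would need brief pulses of a few percent carbon dioxide, with loss of the response in larvae lacking the receptor subunit Gr63a.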